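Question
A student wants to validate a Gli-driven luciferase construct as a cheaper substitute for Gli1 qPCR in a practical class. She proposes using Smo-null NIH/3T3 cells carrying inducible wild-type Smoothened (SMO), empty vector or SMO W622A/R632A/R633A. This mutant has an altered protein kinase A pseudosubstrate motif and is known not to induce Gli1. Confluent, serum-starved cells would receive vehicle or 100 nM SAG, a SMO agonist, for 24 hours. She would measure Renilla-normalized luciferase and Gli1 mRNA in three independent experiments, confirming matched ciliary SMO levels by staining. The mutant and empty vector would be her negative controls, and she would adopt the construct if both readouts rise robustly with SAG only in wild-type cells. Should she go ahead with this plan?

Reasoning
A Gli reporter can stand in for Gli1 mRNA when both respond to the same transcription factors in cells capable of Hedgehog signalling. Confluent, serum-starved NIH/3T3 cells are the standard setting for that assay, and 100 nM SAG for 24 hours is a conventional stimulus. The question is whether the engineered cells or the mutant change anything essential.

The mutant would be a poor negative control if it blocked only a branch needed by the endogenous gene while leaving the reporter active. As a matter of known SMO biology, however, the pseudosubstrate motif binds and inhibits the catalytic subunit of protein kinase A, relieving its suppression of Gli proteins. That step lies upstream of both readouts, so both should fail together. The mutant is already known not to induce Gli1, and any unexpected luciferase response would be caught by the adoption rule. Failure to reach the cilium could also silence it, but the staining addresses that, and the empty vector supplies an independent negative.

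Inducible expression raises a different possibility, since excess SMO can signal without agonist and compress the response. The vehicle samples would reveal this, and the requirement for a robust rise means that it could cause a rejection but hardly a false acceptance. An effect of SAG on Renilla or on luciferase itself could produce a misleading ratio, but it should also appear in the mutant and empty-vector cells and would not explain a parallel rise in Gli1 mRNA.

Finally, a synthetic promoter need not match the endogenous gene in fold change or timing. That would matter for comparing weak agonists or measuring kinetics, whereas the proposed class use, as tested here, is to distinguish an activated pathway from an inactive one at a single time. Three independent experiments are reasonable for a large effect of that kind.

The design is very likely to give a trustworthy answer. She should go ahead unchanged and adopt the construct if her stated criterion is met.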